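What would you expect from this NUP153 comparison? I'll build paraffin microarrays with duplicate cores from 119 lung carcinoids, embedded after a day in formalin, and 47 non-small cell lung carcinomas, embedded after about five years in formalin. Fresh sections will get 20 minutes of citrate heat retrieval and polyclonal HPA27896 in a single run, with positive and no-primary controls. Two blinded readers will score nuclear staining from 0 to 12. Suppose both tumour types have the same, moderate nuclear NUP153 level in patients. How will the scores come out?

Formalin preserves tissue by cross-linking proteins, and that chemistry continues for as long as the tissue sits in it. After a day, citrate heat retrieval usually uncovers enough epitope. After five years, masking is far more extensive, and the formalin may also have acidified and damaged the antigen. I doubt 20 minutes of retrieval would reverse that. A polyclonal helps by recognising several epitopes, but all of them have had the same prolonged exposure.

So I'd expect moderate scores in the carcinoids and lower, often weak or negative, scores in the carcinomas, though I can't say exactly how much lower. It would look like higher NUP153 in carcinoids despite equal levels in patients.

Would the controls reveal it? The positive control only shows that the run worked, and blinded readers and duplicate cores would faithfully reproduce the bias. Weak stromal and lymphocyte nuclei in the carcinoma cores would be a clue. Because fixation tracks tumour type completely, statistics can't separate them. I'd get carcinoma blocks fixed for about a day before building the arrays.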